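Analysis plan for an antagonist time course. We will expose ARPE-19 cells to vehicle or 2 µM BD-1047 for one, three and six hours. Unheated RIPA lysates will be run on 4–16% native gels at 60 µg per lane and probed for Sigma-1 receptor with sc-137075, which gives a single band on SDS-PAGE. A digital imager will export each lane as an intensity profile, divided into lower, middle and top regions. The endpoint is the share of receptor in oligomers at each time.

With this cell line, buffer, antibody and load, the top region of each profile is essentially background. It looks like a large receptor complex but is about as strong in cells that lack the receptor. Integrating everything above the protomer would therefore overstate the endpoint throughout the time course. The single SDS-PAGE band supports the antibody on denaturing blots only.

The analysis will proceed as follows.

1. Prepare wild-type and Sigma-1 receptor knockout cells, each treated for three hours with vehicle or 2 µM BD-1047. Run all four lysates on one native gel at 60 µg.
2. Acquire an exposure in which none of the regions is saturated.
3. Compare the genotypes and draw integration windows only around signal that disappears in the knockout. Top signal that persists unchanged is excluded. If a region merely weakens, treat it as mixed and repeat at 25 µg or with another antibody.
4. Confirm the assignments in the wild-type lanes. BD-1047 moves signal from the lower region, which holds protomers and possibly dimers, into the middle region, which holds oligomers.
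5. Apply those windows to the time course, recording middle intensity O and lower intensity P within each lane.
6. Calculate the oligomer fraction as O/(O+P) and the protomer fraction as P/(O+P). Do not use the software's percentage of total lane signal, since that puts the top region back into the denominator.

If knockout cells cannot be obtained, the middle and lower windows will be set from the BD-1047 shift and reported as provisional. The top region will still be omitted.

The reported endpoint will be O/(O+P), described as the oligomer fraction of extracted receptor, with each treated sample compared against vehicle from the same time point.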